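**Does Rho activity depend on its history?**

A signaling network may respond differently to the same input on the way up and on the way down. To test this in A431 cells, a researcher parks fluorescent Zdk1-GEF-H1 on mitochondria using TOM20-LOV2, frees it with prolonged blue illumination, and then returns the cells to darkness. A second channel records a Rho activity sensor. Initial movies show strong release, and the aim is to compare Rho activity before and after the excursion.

The comparison is meaningful only if cytosolic GEF-H1 comes back down. Because wild-type LOV2 reverts in tens of seconds, three dark minutes might seem ample. However, the plain anchor is prone to aggregation, and free GEF-H1 may decline only partly or remain high. Strong release gives no warning of this failure.

Two design choices matter most. First, use an anchor in which TOM20 is followed by a coiled-coil linker, moxBFP, another coiled-coil linker and LOV2. Save the moxBFP image for the end, as acquiring it activates LOV2. Second, film at least twice the cells the analysis requires, because only around half can be expected to recover even with this construct.

Keep illumination gentle and recovery long. A workable starting program is 30 minutes at about 3 µW near 427 nm, three reductions spread over 10 minutes, and 33 minutes in darkness. Tune the power to give release on the instrument in use, and pilot the whole program.

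Estimate free cargo from the minimum epifluorescence intensity within a region that excludes the nucleus and dense mitochondria. Variation between experiments can make TIRF unsuitable for pooling. From bleach-corrected values, compute for each cell

R = (F_lit − F_end)/(F_lit − F_base).

Here F_base precedes illumination, F_lit marks full release and F_end follows darkness, so R is the fraction of the rise that was undone. Confirm in the images that cargo has rejoined mitochondria, and note aggregates. When fitting a decay, estimate the plateau as well as the rate.

Compare Rho activity only in cells with confirmed recapture, and give the number rejected. Elsewhere, stranded GEF-H1 can imitate history dependence, while a population mean hides the split between recovering and failing cells.

These expectations rest on a single cargo and cell line. The gain from the redesign is unquantified, and the roles of cargo, expression and exposure time have not been separated. An existing anchor that recaptures fully in the pilot can be retained.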